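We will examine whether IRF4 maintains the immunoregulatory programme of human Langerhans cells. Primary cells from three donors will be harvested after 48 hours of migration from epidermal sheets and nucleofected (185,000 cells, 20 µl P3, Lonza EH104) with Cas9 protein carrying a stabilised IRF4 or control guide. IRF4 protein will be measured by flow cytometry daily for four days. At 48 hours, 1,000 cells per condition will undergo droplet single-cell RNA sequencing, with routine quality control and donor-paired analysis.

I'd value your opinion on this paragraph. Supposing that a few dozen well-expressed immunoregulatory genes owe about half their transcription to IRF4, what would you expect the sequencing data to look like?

Droplet sequencing counts a sample of the transcripts present in each cell, so editing registers only after existing IRF4 protein and target messages have decayed. Migrated Langerhans cells already contain IRF4 and do not dilute it by division, which could hide an effect. However, Cas9 protein acts within hours, and many regulatory messages turn over within hours too. Erasing the signal would require most IRF4 to persist through the second day. Partial depletion is likelier, and the daily flow measurements will show its extent.

Nucleofection could also kill or stress cells and alter these genes. Both conditions receive the same pulse, Cas9 and a guide, however, and quality control removes most dying cells. Shared toxicity should mainly reduce yield. A false signature would require substantial guide-specific loss of cells by 48 hours, which is less likely and should show in the flow samples. If IRF4 contributed nothing, the two conditions should look alike, with a shared stress signature.

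Under the stated supposition, the expected result is a modest, coordinated reduction of those few dozen genes in all three donors. Halving is the limit with complete loss. As a rough estimate, depletion in 50 to 80% of cells would lower mean expression by 25 to 40%, or somewhat less if protein lingers. Individual cells will overlap broadly and need not form a separate cluster, but averaging hundreds of cells should reveal the shift in well-expressed genes, most clearly as a gene-set score. IRF4 messenger RNA itself may change little, because transcripts carrying small indels can still be counted.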